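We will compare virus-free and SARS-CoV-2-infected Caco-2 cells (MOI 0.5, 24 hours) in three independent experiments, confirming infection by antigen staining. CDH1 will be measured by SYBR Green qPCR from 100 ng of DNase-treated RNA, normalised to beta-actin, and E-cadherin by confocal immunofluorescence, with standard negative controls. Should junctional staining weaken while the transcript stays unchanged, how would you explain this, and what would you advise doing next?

Let's draw the path from CDH1 transcript to protein to junction. The qPCR measures the first step and the microscope the last, so the two can disagree without either being wrong.

Could a cancer line have too little E-cadherin to show a decrease? That would need baseline staining close to background. Caco-2 cells form polarised epithelial sheets with abundant junctional E-cadherin, so we should have ample range, and visible weakening would itself show that we started above the detection limit.

Could the qPCR hide a real fall? At MOI 0.5, at most about 40% of cells are initially infected, although spread can raise that by 24 hours. If 30% were infected and halved their transcript, the bulk value would drop only 15%, which we could miss. Our antigen staining tells us how much this matters. Viral host shutoff could also lower actin and CDH1 together, so we should inspect raw cycle values and check against a second reference such as 18S rRNA. These points limit how finely we can claim no change, but a large, selective repression across a well-infected culture would show up.

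The likeliest explanation is therefore that E-cadherin is lost from junctions after transcription, through ectodomain shedding, internalisation and degradation, or reduced translation. Staining alone cannot separate these, or distinguish redistribution from loss of protein.

Next, we would blot lysates with antibodies to the extracellular and cytoplasmic domains, and measure soluble E-cadherin in appropriately inactivated supernatants. More soluble ectodomain with a cellular C-terminal fragment would suggest shedding, which we could test with a metalloprotease inhibitor. Unchanged total protein with intracellular puncta would suggest internalisation, while lower total protein without shedding would point to degradation or reduced synthesis. We would also compare antigen-positive cells with their neighbours in z-stacks, alongside a viability marker, to see whether the change is local to infected cells or simply accompanies cell death.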